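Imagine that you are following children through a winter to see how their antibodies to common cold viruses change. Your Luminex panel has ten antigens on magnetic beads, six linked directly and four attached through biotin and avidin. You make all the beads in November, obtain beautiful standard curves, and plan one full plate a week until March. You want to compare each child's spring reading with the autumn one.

Each reading arises when serum antibodies bind protein on a bead and a fluorescent reagent lights them up. If that protein changes, so does your number, even with identical serum.

You would naturally put the beads in the fridge, as the manufacturer suggests. But that advice concerns uncoupled beads. Sturdy antigens may last two months there, while others wander within weeks, especially biotinylated ones on avidin. Some get brighter and some dimmer, so you cannot repair the plate with one correction.

Here is what to remember. These beads generally tolerate being frozen once, so freeze them in single-use aliquots the day you make them.

First, after coupling, loading and blocking, take each region up in PBS at pH 7.4 containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You need no glycerol.

Second, count and divide them. Allow 500 per region per well, so that you read at least 30. For 96 wells and 25% excess, that makes 60,000 per tube. Fill some spares.

Third, put them straight at −80°C, away from light, saving one tube per region at 4°C.

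Fourth, wait 24 hours, thaw a set, and run both sets against triplicate dilutions of serum that recognizes all ten antigens. The curves should overlap. The coefficient of variation between conditions, 100 times the standard deviation over the mean, should resemble your replicates, generally below 10%. If an antigen fails, couple it fresh in smaller lots.

Fifth, on assay mornings, thaw one tube per region, resuspend and pool. Don't refreeze, as further cycles are untested.

Finally, put freshly thawed control serum on every plate. Graph each antigen within its linear range, question increases as seriously as decreases, and run any new batch beside the old. The working limits, six months frozen and one month refrigerated, come from a single laboratory's routine, so those graphs are your evidence that March is comparable with November.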